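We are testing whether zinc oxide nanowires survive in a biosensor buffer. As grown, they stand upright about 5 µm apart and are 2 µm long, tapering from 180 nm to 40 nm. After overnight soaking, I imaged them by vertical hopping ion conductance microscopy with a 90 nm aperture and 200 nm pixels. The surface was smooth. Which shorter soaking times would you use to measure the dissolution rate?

Your wires have walls only 2° from vertical, from arctan[(180 − 40)/(2 × 2000)], and tips smaller than both aperture and pixel. Even intact, they could give that smooth image. Such walls barely restrict current, so the pipette reaches its setpoint only near the substrate.

Before choosing times, establish whether the wires remain. Set the pipette and hopping axis to θ = 45° above the surface so that the walls obstruct more current. For height H, use hops above H/sin θ, about 2.8 µm, and expect shadows of H/tan θ, or 2 µm. Rotate the sample to see behind the wires.

Wires should appear as steps. Correct the slope and convert to height using w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward. Measure noise on a grid at that angle, and confirm shape and spacing by electron microscopy.

Support for this approach is sparse, so first test your aperture, setpoint and pixels on fresh wires, checking afterward for contact damage.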